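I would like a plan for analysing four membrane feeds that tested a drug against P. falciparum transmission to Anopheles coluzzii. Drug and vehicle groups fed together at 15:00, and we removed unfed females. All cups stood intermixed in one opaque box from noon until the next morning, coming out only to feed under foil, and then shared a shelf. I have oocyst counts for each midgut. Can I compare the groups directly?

Yes, you can. Lighting biases this comparison when one group is darker around the meal, because darkness raises oocyst prevalence and intensity even at a matched feeding hour. Your cups shared the same box, foil and shelf, so that difference is absent.

Fit prevalence as binomial and counts as negative binomial, with drug fixed and feed and cup random. Calculate efficacy for each outcome as 100 × (1 − treated/control). Report the control values alongside it, looking for at least 50% prevalence and five oocysts per midgut.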